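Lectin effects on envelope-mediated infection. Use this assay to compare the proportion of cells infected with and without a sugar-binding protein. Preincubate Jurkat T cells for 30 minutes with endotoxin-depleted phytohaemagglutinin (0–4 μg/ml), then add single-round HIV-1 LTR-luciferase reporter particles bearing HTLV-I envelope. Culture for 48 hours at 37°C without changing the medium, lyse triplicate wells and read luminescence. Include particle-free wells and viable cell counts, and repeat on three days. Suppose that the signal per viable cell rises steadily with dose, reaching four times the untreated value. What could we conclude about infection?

Let's trace where the light comes from. A particle enters, its genome integrates, and the HIV-1 LTR drives luciferase. Our lysate therefore reports the number of infected cells multiplied by the output of each, and we need that output to stay constant.

But phytohaemagglutinin cross-links the T-cell receptor and other surface glycoproteins on Jurkat cells, activating NF-κB and NFAT, both of which stimulate this LTR. We are using activating doses and leaving the lectin in for all 48 hours. Could that give fourfold? Severalfold induction is entirely plausible, so it could explain the whole dose response. Removing endotoxin doesn't remove this activity, particle-free wells have no reporter to induce, and viable counts only correct for cell number.

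The lectin might also bridge particles to cells and increase entry, but that would produce the same reading.

So we can conclude that reporter output per viable cell rises fourfold, but not that more cells are infected. Promoter activation probably contributes substantially. We can measure it by adding lectin to cells whose reporter has already integrated, with residual particles washed away. For the proportion infected, we should count positive cells by flow cytometry using a fluorescent reporter with an activation-insensitive promoter, dispersing clumps first and checking against integrated vector DNA.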